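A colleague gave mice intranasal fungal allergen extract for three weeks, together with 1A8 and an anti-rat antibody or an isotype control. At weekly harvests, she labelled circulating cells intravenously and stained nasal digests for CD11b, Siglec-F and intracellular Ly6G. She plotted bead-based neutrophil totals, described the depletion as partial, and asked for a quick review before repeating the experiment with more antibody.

Her staining is suitable, but she should reanalyse before changing the dose. A partial fall could mean that all neutrophils declined modestly or that one kind nearly disappeared. In the nose, weeks of this treatment can reduce Siglec-F+ neutrophils more steadily than Siglec-F− neutrophils.

She should reopen the live, single, extravascular CD11b+ Ly6G+ gate and confirm that no earlier step discarded Siglec-F+ events as eosinophils, which are Ly6G−. She should then separate the neutrophils by Siglec-F against a fluorescence-minus-one control.

The revised figure needs counts and percentages for both subsets at all three harvests, next to her totals. For each, she should divide the treated mean count by that week's control mean, subtract the ratio from one and multiply by 100. All six estimates need confidence intervals and individual comparison with her success threshold.

The supporting evidence is slight and not uniform, so she must see whether her allergen model behaves this way. Her conclusion should then name which cells fell and for how long, because that defines what she tested.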